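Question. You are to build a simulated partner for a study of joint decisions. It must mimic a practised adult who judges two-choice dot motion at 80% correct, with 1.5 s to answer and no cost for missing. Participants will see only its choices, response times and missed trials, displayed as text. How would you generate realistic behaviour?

Model answer. Lifelike movement is no concern, because the partner appears only as text. However, the person being imitated works against a familiar clock. Such a person tends to finish in time, most likely by trading away certainty as the time is used up. A simulation that holds its evidence threshold constant and just stops at 1.5 s would miss too often and be too reliable when slow. Participants could learn to trust late answers that, from a human, would be nearly worthless.

The partner should therefore show what even a cost-free deadline can produce: omissions of about 1% or less, and accuracy that peaks early and declines smoothly to around 50% at 1.5 s. Use two accumulators with drift variability, and add the same rising urgency signal to both. Since laboratories do not all see this pattern, first collect solo human data on the task. Estimate the signal's offset and shape from them, and keep it if it matches their omissions and late accuracy better than fixed bounds do.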